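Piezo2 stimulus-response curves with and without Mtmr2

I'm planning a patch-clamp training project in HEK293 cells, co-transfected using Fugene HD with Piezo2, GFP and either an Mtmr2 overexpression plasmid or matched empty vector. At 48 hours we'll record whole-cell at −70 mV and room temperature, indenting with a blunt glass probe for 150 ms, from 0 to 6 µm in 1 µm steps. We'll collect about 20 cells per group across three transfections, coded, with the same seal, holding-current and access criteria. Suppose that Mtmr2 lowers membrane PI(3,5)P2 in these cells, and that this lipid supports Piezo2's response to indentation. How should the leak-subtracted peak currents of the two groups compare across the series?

Besides lowering PI(3,5)P2, excess Mtmr2 consumes PI(3)P and could disturb endosomal traffic, so I would first consider whether unhealthy cells might give smaller currents generally. To explain a clear reduction, that damage would have to be substantial yet leave seals, holding currents and access acceptable. Your shared criteria should exclude most such cells, making this an unlikely main explanation. Fugene HD and GFP can also stress cells, but both groups receive them, and the empty vector matches the DNA load. Similar capacitance and rejection rates would be reassuring, although these recordings alone won't distinguish altered gating from fewer surface channels.

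The pipette also dialyses the cell, which can let phosphoinositides run down and narrow the difference. However, these lipids remain in membranes, Mtmr2 has acted throughout the expression period, and seven steps take little time. Starting at a short, consistent interval after break-in should preserve the contrast. Room temperature and the holding potential affect channel kinetics in both groups alike.

The glass probe can activate endogenous Piezo1 or disturb the seal as well as opening Piezo2. Native HEK293 currents are usually small beside overexpressed Piezo2 at these depths, and seal damage tends to produce a persistent leak, unlike a current that inactivates within milliseconds. Neither is likely to dominate your peaks.

Given your assumptions, Mtmr2 cells should have smaller leak-subtracted inward peaks than empty-vector cells. Both groups should be near zero at 0 µm and through the first subthreshold steps, then show rapidly inactivating currents that grow with indentation. The Mtmr2 curve should rise less steeply in magnitude, with the clearest absolute separation at roughly 4 to 6 µm, and neither curve need plateau. Expect a partial reduction, possibly with a slightly higher apparent threshold because smaller currents emerge from the noise later.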